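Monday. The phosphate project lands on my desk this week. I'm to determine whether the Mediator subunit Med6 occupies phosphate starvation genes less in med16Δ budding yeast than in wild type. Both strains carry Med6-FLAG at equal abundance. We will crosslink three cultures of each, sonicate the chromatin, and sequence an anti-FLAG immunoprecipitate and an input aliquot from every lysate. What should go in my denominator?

A binding comparison in med16Δ makes me think of the trouble with ChEC-seq, where a protein is fused to the nuclease MNase and its cuts are counted. Background there comes from a separate strain making free MNase. In budding yeast, that control's signal goes up on Med16 deletion when the enzyme is expressed from the MED8 promoter, so dividing by it can exaggerate a binding loss.

But my chromatin will be broken by sonication, and my background is an aliquot of the very lysate used for the pull-down. None of these cells makes free MNase. There is no enzyme control for the deletion to raise, so I have no reason to build a second background measure.

Input is the right denominator. I'll scale the libraries for depth, sum reads in the same upstream windows for each sample, and calculate log2(immunoprecipitate/input) culture by culture. Then I'll compare the genotypes across the phosphate starvation genes and write up the difference in Med6 enrichment.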